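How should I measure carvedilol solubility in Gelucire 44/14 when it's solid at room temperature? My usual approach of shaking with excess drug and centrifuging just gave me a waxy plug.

Measure it in the melt and keep everything warm through to dilution. Gelucire 44/14 melts at around 44 °C, so your plug is just the vehicle setting.

Melt and mix the bulk at about 60 °C, then stir 1 to 2 g with excess carvedilol in sealed amber vials at 50 °C, adding more if it all dissolves. Sample at 24 and 48 hours, continuing until results agree within about 5%. Spin at 50 °C in a prewarmed rotor, or let the solid settle in the oven and pass the upper layer through a preheated PTFE syringe filter. Using warm tips, transfer about 50 mg into a tared flask, weigh, dissolve in methanol and assay by HPLC. Watch for new peaks, since carvedilol's amine can react with fatty acids and esters on prolonged heating. Report mg/g at 50 °C.

If you can't separate it warm, prepare weighed mixtures in steps of about 2% w/w, equilibrate them molten and bracket the solubility by looking for remaining crystals under polarised light on a warm slide.

The melt value will probably overestimate what stays dissolved in the solid. To choose a capsule loading, store several loadings below it at 25 °C for a few weeks and check by powder X-ray diffraction or hot-stage microscopy against placebo. DSC alone can miss crystals because they dissolve as the vehicle melts.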